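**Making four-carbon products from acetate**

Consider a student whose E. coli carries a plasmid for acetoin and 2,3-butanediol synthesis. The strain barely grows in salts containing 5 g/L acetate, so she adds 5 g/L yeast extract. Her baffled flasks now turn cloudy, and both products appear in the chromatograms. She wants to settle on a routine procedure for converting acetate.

Restored growth does not establish conversion. The extract alone may give almost the same titer, and although a control without acetate measures this background, only a different medium solves the problem.

Replace the extract with 0.88 g/L aspartate, supplied once, in well-buffered mineral medium containing trace metals and 5 g/L acetate. Include thiamine, nicotinic acid, pantothenate, pyridoxine, riboflavin, biotin and folate. Where possible, use a host deleted for ldhA and adhE, which can outperform its parent even with good aeration. Start washed cells at OD600 0.5 and incubate at 30°C.

Pair every culture with one lacking acetate. The difference in their summed acetoin and butanediol, divided by acetate consumed, is the net yield. About 0.05 g/g is realistic in flasks. Omitting the subtraction still overstates yield by roughly 40%.

Why aspartate helps is unknown, and some strains grow without it. Titrate it from zero to twice the stated amount, choosing the least that maintains net output. In a dependent strain, halving the dose can nearly stop growth.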